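Isomers of the pollutant microcystin can leave a chromatography column at practically the same moment. They weigh the same, too, so an analyst measuring one unknowingly adds in its neighbours, unless the detector follows fragments that distinguish them. Falling inside the right window never guarantees being the right thing.

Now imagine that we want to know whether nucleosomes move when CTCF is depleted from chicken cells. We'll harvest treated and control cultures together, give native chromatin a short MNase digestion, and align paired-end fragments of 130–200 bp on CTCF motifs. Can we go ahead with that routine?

We are trusting a window again, and our hidden isomer could be bound CTCF. Its sites in mammals can release pieces about 122–137 bp long. Count those, and the controls may gain false nucleosomes, masking any real ones that move in after depletion. The evidence conflicts between labs, and chicken may differ, so check by plotting length against motif distance in the controls.

Then amend the analysis. Take flanking nucleosomes from above the central cluster, roughly 162–188 bp. Yes, that drops the famous 147. Follow 122–137 bp separately, remembering that it may include fragile nucleosomes. Our fragments, unlike the analyst's, cannot identify their source, so add H3 ChIP after light and heavier digestion, and CTCF ChIP in both cultures.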